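An immunologist would naturally assume that a sugar-stripped antibody, inactive in binding tests, makes a safe background to subtract. With sensitive primary immune cells, high doses still cause killing, perhaps through combined weak contacts or intact contaminants. Subtraction then removes real signal. Any weakened control can distort the calculations that treat it as inert.

**Exercise.**

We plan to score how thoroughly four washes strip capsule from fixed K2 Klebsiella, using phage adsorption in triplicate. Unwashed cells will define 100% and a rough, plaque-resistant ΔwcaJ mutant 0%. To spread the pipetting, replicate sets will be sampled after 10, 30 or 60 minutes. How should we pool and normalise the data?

**Solution.** Like the stripped antibody, the mutant sets a zero that may contain the very signal being measured. Partly stripped cells could score as bare, or below zero.

Timing adds a problem that the analogy doesn't predict. A rough mutant, even ΔwcaJ, can retain large polysaccharide and go from modest adsorption at 10 minutes to most of the phage by 60, while similar mutants stay near background. The polymer probably accounts for this, but results elsewhere are inconsistent, so check your fixed cells.

First compare at least two mutants at both times, and inspect their polysaccharide, from about 10⁹ cells each, on an alcian blue gel beside wild type. Use as zero one that lacks large polymer and stays low. Then sample every replicate at one time, calculating percent adsorbed as 100 × (1 − free titre / time-matched cell-free titre) before normalising and pooling.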